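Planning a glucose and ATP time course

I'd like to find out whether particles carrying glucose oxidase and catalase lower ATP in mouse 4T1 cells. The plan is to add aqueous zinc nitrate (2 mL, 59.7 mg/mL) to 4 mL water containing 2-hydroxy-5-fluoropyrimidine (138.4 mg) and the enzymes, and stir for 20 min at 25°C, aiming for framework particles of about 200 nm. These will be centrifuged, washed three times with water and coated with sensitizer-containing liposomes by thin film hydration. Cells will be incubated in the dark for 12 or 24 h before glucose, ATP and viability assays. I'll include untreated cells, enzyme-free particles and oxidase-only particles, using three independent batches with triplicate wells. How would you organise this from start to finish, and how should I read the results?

Start with what the assays actually register. ATP per well reflects both cell number and ATP per cell, so toxicity from zinc, the fluorinated linker or peroxide could lower it without any starvation. This could be substantial by 24 h, but your enzyme-free and oxidase-only particles address these causes, provided viability is measured independently of ATP or metabolism.

Many glucose kits detect peroxide, so carried-over catalase could mimic depletion, while oxidase keeps consuming glucose after sampling. Prompt deproteinisation and a hexokinase assay largely remove both problems. The sensitizer could also absorb assay light, though washing cells should make this minor. Confirm with ATP and glucose spikes.

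The design is sound. Make and wash the particles, then check size, crystallinity, loading and both enzyme activities, repeating size and activity after coating. Hydrate the dried lipid film with the particle suspension to spare the enzymes solvent exposure. Coat all controls identically, match particle mass and oxidase activity where applicable, and choose a dose that leaves most cells alive at 12 h. Fix the medium volume and starting glucose, and include cell-free particle wells. At each time, measure medium glucose, ATP in washed cells and live-cell counts in parallel wells.

Lower glucose and lower ATP per live cell than with enzyme-free particles support enzyme-driven energy depletion. Greater toxicity with oxidase alone suggests peroxide injury. If ATP merely tracks cell number, you have shown only cell loss or slower growth. Comparable glucose loss in cell-free wells means depletion need not involve uptake.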